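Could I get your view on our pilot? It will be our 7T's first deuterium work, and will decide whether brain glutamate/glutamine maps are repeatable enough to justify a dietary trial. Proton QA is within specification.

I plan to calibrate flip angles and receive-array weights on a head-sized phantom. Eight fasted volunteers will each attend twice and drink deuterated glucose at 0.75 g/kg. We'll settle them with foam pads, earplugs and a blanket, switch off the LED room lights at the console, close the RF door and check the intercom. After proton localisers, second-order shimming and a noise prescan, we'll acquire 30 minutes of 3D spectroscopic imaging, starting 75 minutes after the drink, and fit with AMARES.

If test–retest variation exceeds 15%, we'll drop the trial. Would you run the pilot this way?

Because this scanner has never been used for deuterium, I first want to know what could make the maps vary apart from the volunteers. The glucose dose is reasonable, and although glutamate and glutamine labelling may still be rising at 75 minutes, fixed timing makes the visits comparable. Differences in absorption belong in the repeatability estimate, since the trial would face them too. Ordinary pads, earplugs and blankets contribute no meaningful deuterium signal. Phantom calibration is imperfect, but should transfer reasonably at this low frequency if the loading resembles a head.

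The room electronics give me more pause. Deuterium resonates near 46 MHz at 7T, whereas proton QA examines a band near 298 MHz. LED drivers and other switching supplies can emit interference at the lower frequency while leaving proton images clean. Turning the lights off sounds protective, but a console switch may only command zero output, leaving the drivers powered and possibly pulsing in standby. The intercom also stays live. Closing the RF door cannot exclude a source inside the shield or noise carried in on wiring.

Would the noise prescan catch this? If it only estimates channel covariance, it could miss intermittent bursts or accept a raised floor as normal, because there is no previous deuterium baseline. The glutamate and glutamine peak is weak, and AMARES could absorb a nearby interference line into its fit or simply return unstable amplitudes. Variation might then exceed 15% because of a fixable electrical problem, and you would abandon a workable trial.

I would run the pilot with one precaution before dosing anyone. Record extended deuterium noise spectra without transmitting, with the room exactly as it will be for volunteers, and compare them with the lighting drivers and intercom isolated from power, fixing any source this reveals. I cannot say that interference is likely in your room, but I am confident that proton QA does not exclude it. If the spectra are clean and match, proceed unchanged.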